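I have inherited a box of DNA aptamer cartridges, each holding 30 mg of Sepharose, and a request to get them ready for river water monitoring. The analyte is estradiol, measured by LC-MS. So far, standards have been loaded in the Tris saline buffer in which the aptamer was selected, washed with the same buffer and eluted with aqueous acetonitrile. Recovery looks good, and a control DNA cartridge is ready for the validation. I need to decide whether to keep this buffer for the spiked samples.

Is there any reason to distrust the buffer? There would be if I were extracting lead or another divalent metal. Those cations stick to the phosphate backbone and the support regardless of sequence, especially in dilute buffer, and lead can stay on control DNA even in saline. Good recovery would then say little about recognition, and I would start from magnesium chloride alone to suppress the background.

But estradiol is an organic molecule with no charge at this pH. The attraction between metal cations and DNA cannot be what holds it, so I have no reason to change the medium on that account. Leaving the selection buffer might even disturb the fold that binds it.

I will keep the buffer and validate as usual. I will adjust spiked and unspiked river water to its composition, run the aptamer and control cartridges, and measure the flow-through, wash and eluate. Recovery is 100 × (mass in the spiked eluate − mass in the unspiked eluate) / mass added. The routine control will reveal any ordinary hydrophobic sticking.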